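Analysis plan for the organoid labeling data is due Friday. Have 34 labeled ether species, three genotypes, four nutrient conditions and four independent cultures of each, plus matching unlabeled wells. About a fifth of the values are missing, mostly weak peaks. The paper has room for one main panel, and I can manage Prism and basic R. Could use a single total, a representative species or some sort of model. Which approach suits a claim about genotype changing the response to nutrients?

Use a model, because your claim is a genotype by nutrient interaction. I'd apply it to ether PE and ether PC separately. Palmitate, for example, can lower mainly ether PC labeling in wild-type cells yet restore only ether PE in cells lacking peroxisomal beta-oxidation. A single total would blur that rescue with a falling reference. Your organoids and nutrients may behave differently, so check both classes.

1. Correct for background and natural isotopes using the unlabeled wells, then normalize to each class's internal standard and protein or DNA.

2. Reintegrate missing peaks where possible. Within each class, sum a fixed set of species detected in at least 80% of samples, filling remaining nondetects with half the detection limit. Check excluded species for genotype-specific absence.

3. For each class, fit lmer(log2(subtotal) ~ genotype * nutrient + (1 | culture)) with lmerTest, giving each culture a unique ID. This assumes cultures were split across nutrients. Otherwise, ordinary two-way ANOVA on the logged subtotals in Prism will do.

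4. Report the interaction tests, then use emmeans to compare nutrient responses between genotypes, with Holm correction across both classes. Significance in one genotype but not another doesn't establish a difference. Any rescue claim needs a rise in the mutant's own labeling.

5. Plot nutrients along the x axis, colored by genotype, with PE and PC side by side, showing all four cultures with means and 95% confidence intervals.

Repeat the analysis using only fully detected species to show that imputation isn't driving it. Because abundant species dominate subtotals, put a heatmap of all 34 in the supplement. One abundant representative species per class also works if the rest of its class follows it.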